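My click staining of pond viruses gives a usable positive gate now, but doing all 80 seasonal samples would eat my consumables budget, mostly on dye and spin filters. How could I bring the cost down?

I would shrink the reaction volume first, then cut down to one spin filter per sample. Flow needs very few particles, so you are probably staining far more than you count. Test the changes on a clear sample and your most humic one, since pond organics can bind copper and raise background.

- Scale the reaction to 20 to 50 µL at the same concentrations. Going from 200 to 25 µL cuts dye use eightfold. Use small capped tubes, because oxygen consumes ascorbate.
- Titrate the dye at your current concentration, a half and a quarter. Less dye often lowers background and may save a wash. With a picolyl azide, also try just 0.1 µM for six hours, using 0.5 mM copper sulfate, 2.5 mM THPTA and 25 mM each of aminoguanidine and ascorbate. Bubble the solutions with argon so the copper stays active while the dilute dye reacts. This is a seawater recipe, so check that it holds your gate in pond water.
- Buy dye azide by the milligram and make your own copper, THPTA and ascorbate solutions if you currently use a kit. One milligram is roughly a micromole, enough for thousands of 50 µL reactions at 2 µM. Keep the same fluorophore and azide type, and freeze small aliquots in dry DMSO.
- Use the same filter for a sample's concentration and washes, keeping the membrane wet and doing the reaction in a tube. Avoid sharing filters between samples, as carryover could blur the seasonal pattern.
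- Try replacing the final washes with an EDTA quench and a 100-fold or greater dilution in filtered TE. This works only if viruses are plentiful and free dye stays tolerable. Keep the cleanup before the click, because leftover amino acid analog competes for dye.

Run the cheap and current versions side by side in triplicate, each with an unlabeled control. Accept the change if the positive fraction, total virus recovery and false positive rate agree within your usual replicate spread. Then process the samples in batches with seasons randomized, using a master mix with ascorbate added last and an aliquot of one reference sample each time.

If it still costs too much, stain alternate dates and keep the rest at −80 °C to fill in around interesting changes. That preserves more information than pooling samples or dropping controls.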